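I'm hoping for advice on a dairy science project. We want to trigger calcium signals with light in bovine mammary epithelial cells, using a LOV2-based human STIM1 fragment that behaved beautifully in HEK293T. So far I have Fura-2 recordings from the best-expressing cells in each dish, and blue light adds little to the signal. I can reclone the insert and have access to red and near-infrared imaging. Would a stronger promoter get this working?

Hold off on the promoter, because more actuator could make things worse. A STIM1 fragment that depends on native Orai can give its weakest responses in the brightest cells, despite working throughout a HEK293T dish. That pattern rests on one β-cell line, and several other cell types do fine, so treat it as something to test.

First, build a version carrying human Orai1 on the same transcript and run it beside your present plasmid. This is the decisive comparison, since a matching channel should largely remove the dependence on expression. For faster responses you could use the Drosophila actuator with Drosophila Orai, but do not cross fly and human parts.

Second, stop choosing the best expressers. Outline cells from barely detectable to very bright, including those that do nothing.

Third, secure a true baseline. Fura-2's ultraviolet excitation can switch on LOV2, so your cells may have been stimulated before the blue light arrived. Use only the first ratio frame as rest in existing recordings. For new ones, pair a red indicator with a near-infrared reporter.

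Fourth, score every cell at the same moment, using the ratio change or (F − F0)/F0, where F0 is resting fluorescence. Try 100 seconds into stimulation for your actuator, or 15 for the fly pair, and refine this from the time courses.

Fifth, plot those scores against reporter intensity for each construct. Examine the curve and use a two-sided correlation test.

Sixth, make the same plot for resting calcium, as an elevated starting level shrinks normalized responses. Nuclear NFAT in dark-fixed cells offers an independent sign of leak.

Finally, if brighter cells do worse, move to the Orai1 version or a weaker promoter. Co-expression has succeeded if bright cells recover, even without an upward slope. Keep doses moderate, particularly with the fly pair, whose dark activity grows with expression. If the bovine channels themselves become your question, adjust actuator dose and leave out Orai1.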